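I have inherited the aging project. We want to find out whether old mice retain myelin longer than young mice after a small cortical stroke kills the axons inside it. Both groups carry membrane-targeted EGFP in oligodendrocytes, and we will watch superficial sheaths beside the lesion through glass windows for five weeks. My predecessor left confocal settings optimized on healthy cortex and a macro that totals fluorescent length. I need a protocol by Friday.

What will the macro be looking at by week five? A sheath that has lost its axon may be a string of bright beads on a very faint thread of membrane. Confocal can lose the thread, and the macro would then book it as vanished myelin. Baseline ratios, sharp healthy neighbors and gaps that recur at every visit would not expose this, because the fading arises only in affected sheaths.

So the main decision is to use two-photon excitation from the first image to the last. I will work at 920 nm, since we have no cerulean that would call for 950 nm, with the 20×, 1.0 NA water lens and slices 1.5 µm apart.

Next I need a pilot animal whose axons have already degenerated. That is where I will settle power, averaging and threshold, making sure the threads are distinguishable from background.

Before each stroke, I will trace sheaths lying nearly parallel to the pia. Surrounding landmarks will let me place those traces on later stacks. I will draw on projections of roughly eight slices, then page through single planes with the contrast up wherever something looks broken.

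Beads and thread together make one sheath. Length comes off only for receded ends or for stretches without signal longer than about 1.5 µm, which is a practical convention. Each visit yields 100 × current length / prestroke length.

If I can get spectral confocal reflectance, I will combine 448, 488, 552 and 638 nm and log reflective length over EGFP length as compaction. It needs its own column, because reflectance can fade in a day with the membrane still present.

I should be honest that the case against confocal is qualitative, and that even two-photon may miss the finest threads. At each age I will image damaged and healthy sheaths on both instruments back to back. If confocal comes up short only on damaged ones, that difference estimates our bias.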